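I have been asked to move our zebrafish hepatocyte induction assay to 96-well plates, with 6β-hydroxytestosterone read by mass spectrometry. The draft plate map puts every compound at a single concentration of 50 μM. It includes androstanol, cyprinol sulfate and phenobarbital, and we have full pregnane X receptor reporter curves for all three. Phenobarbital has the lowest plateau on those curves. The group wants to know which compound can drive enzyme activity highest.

One shared concentration cannot answer that. Androstanol is half-maximal at around 20 μM, but phenobarbital needs nearly 1 mM. At 50 μM it would look inactive, and we would wrongly blame the absence of the constitutive androstane receptor in fish.

What I should borrow from the reporter curves is their position along the dose axis. Their heights may not carry over, perhaps because liver cells metabolize steroids and bile salts. Properly dosed, phenobarbital could reach about double androstanol's activity, while cyprinol sulfate may barely move it. That expectation rests on little evidence, so the plate has to test it.

I will redraw the map with vehicle wells and a dilution series spanning each compound's reporter range, ending phenobarbital at 3 mM. After 48 hours I will check viability, measure the product, and fit Hill curves with a separate midpoint and plateau for each compound. The hepatocyte plateaus will decide the ranking. I will also save early and late medium, so the spectrometer can show whether a weak inducer simply disappeared.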